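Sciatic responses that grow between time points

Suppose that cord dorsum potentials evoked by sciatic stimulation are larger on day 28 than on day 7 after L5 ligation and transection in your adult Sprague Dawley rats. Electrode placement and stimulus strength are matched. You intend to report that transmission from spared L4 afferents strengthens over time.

The later potentials may include L5 input. Cut L5 axons grow around the suture, conducting from the sciatic nerve by day 14 and reaching the paw around days 21–28.

Inspect beneath the ligature with a dissecting microscope for a strand joining the sciatic nerve. Accept L5 as disconnected only if sciatic shocks activate the L4 root but no filaments across most of the L5 root. Otherwise, free and re-cut the stump and all regrowth at the original site just before recording, which eliminates evoked L5 responses. Base your claim on those verified or re-cut preparations.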